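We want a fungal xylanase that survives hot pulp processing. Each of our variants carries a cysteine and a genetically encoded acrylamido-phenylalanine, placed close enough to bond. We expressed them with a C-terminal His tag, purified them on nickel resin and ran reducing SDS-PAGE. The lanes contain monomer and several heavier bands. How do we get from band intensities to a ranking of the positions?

Each electrophile can react within its chain, stay unreacted, or join another chain. With band intensities S, U and D for these fates, the stapled fraction is S/(S + U + D). For long-range staples, S runs ahead of the parent.

This fraction ranks positions only if D reflects the position. However, His tagging with nickel purification can produce oligomers even at good sites. That contribution varies, so you cannot subtract it and must instead change the preparation.

1. Insert a TAA stop before the tag, since cleaving it later cannot undo crosslinks.
2. Purify by ion exchange, choosing resin and pH from the xylanase's isoelectric point and stability. Exclude truncated products.
3. Incubate overnight near pH 8.5, so that U is not inflated by staples that have yet to close.
4. Rerun the gel and calculate the fraction. Acrylamide closure is mass-neutral, so check with iodoacetamide, which adds 57 Da per free cysteine.

The tag effect rests on limited myoglobin evidence, and its mechanism is unknown. Preparing one variant both ways will show whether it applies here.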